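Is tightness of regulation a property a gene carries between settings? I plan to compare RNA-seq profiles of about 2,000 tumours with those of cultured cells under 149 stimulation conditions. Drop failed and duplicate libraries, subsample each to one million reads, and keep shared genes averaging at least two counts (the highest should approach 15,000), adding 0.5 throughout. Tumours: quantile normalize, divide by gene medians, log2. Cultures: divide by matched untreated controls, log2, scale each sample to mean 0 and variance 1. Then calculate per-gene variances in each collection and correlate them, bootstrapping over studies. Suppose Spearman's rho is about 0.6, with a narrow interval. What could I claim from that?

Counting noise needs sizing first, because the retained genes span nearly four orders of magnitude. At two counts, Poisson sampling alone gives a log2 variance of roughly 1. This falls to about 0.1 at 20 counts and 0.01 at 200, and dividing by an equally noisy control roughly doubles it. With one million reads, a typical gene has only tens of counts, so noise will rival or exceed biological variation for much of the list, especially in the cultures.

Genes scarce in tumours tend to be scarce in cultures, so both rankings inherit the same gradient. Dividing by medians or controls removes the mean but leaves this noise, as does scaling each sample. Bootstrapping reproduces the bias in every resample, so the narrow interval offers no protection.

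I would estimate biological dispersion from full-depth counts, remove its trend with abundance, and check whether the correlation survives among well-expressed genes of similar abundance. As planned, rho of 0.6 shows only that measured variances agree. Abundance alone could produce that, so it cannot establish shared tightness of regulation.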